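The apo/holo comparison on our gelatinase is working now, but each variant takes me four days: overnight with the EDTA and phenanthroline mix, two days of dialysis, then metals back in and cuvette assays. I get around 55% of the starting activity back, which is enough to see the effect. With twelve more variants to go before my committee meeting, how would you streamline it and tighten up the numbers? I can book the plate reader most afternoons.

I'd use a single chelator and replace dialysis with spin desalting, which should bring this down to a day. EDTA strips structural calcium as well as zinc, and that, plus days without metal, may explain much of your missing 45%. Overnight phenanthroline can also cause permanent loss in a peptidase that recovers from EDTA. That doesn't hold everywhere, so test them separately on yours.

Pilot it on wild type with 2 mM 1,10-phenanthroline or 10 mM EDTA for 30, 60 and 120 minutes at room temperature. Use Chelex-treated 50 mM HEPES, pH 7.5, and 150 mM NaCl, then add 5 mM calcium chloride and 0.02% Brij-35. Omit calcium during EDTA treatment but restore it afterwards, since rescue may need both metals. Pass each sample through two spin columns, split it, and incubate with 0, 2, 10 or 25 µM zinc for 30 minutes. Take the shortest treatment that gives low apo activity (it needn't be zero) and good rescue. If stripping is poor, try 5 mM phenanthroline or overnight EDTA at 4 °C. Failing that, keep your overnight mix and just replace the dialysis.

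Then run four variants plus wild type each morning and read them that afternoon. Fluorescent DQ gelatin works well if your substrate doesn't suit plates. Include mock-treated, apo and restored samples in triplicate, start with a multichannel pipette, and normalise initial rates to protein measured after desalting.

Three runs cover all twelve, so nine give you three independent treatments each. Add the variants you've already finished, since recoveries from the two methods won't be comparable, and load the apo wells first to avoid carrying zinc into them.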